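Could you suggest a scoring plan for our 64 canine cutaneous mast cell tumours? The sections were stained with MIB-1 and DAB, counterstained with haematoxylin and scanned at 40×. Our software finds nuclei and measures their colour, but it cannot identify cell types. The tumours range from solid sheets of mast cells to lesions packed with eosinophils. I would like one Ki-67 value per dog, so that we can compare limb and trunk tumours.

A quick count of all brown nuclei could overrate your eosinophil-rich tumours. Granulocytes often stain faintly and nonspecifically, inflating both percent positive and positives per mm².

Instead, grade nuclei by central DAB intensity and report strongly positive nuclei per mm² of tumour. Start with strong meaning below 70 on a 0–255 scale, where 0 is darkest. Adjust this on inflamed slides until granulocytes drop out but clearly labelled tumour nuclei remain. Repeat your comparison without markedly inflamed cases. This appears to reduce the bias, although confirming tumour specificity requires KIT/Ki-67 double labelling.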